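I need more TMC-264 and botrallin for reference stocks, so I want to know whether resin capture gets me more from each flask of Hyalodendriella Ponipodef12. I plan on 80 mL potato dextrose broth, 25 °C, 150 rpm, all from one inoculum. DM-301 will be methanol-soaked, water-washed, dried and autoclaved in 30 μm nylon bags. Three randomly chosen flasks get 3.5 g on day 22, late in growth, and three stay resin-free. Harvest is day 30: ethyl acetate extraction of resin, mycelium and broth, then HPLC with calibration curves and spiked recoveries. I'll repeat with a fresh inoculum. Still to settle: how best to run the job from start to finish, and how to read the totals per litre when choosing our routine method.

Resin at about 44 g per litre can adsorb nutrients and signalling compounds as well as products. However, it binds sugars poorly and arrives after most growth is complete, so substantial starvation is unlikely. Any change in growth is also part of the method being evaluated, because the aim is more compound per flask.

Preparation could leave methanol behind or leave the beads poorly wetted. Thorough washing and drying make carryover negligible, and autoclaving the bags in water helps wetting. Nylon may bind some phenolic product, but extracting the bag with its resin recovers this.

Unequal extraction could distort the comparison, since product moves from mycelium and broth into resin pores. Spiked recoveries address this, provided the spikes have time to adsorb and extraction continues until a further portion yields little.

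The job can run as planned. Bags should be drained and added aseptically on day 22, with controls opened similarly. On day 30, resin with its bag, mycelium and broth should be extracted separately, typically three times, with mycelial dry weight recorded. Extracts should be concentrated below about 40 °C and assayed within the calibration range, alongside an uninoculated resin blank.

For each compound, the three recovered masses should be summed and divided by the initial 0.080 L. Those totals give a fair comparison, with recovery-corrected values kept as a check. Resin is likely to help by sequestering product, and should become routine if its advantage exceeds flask variation with both inocula and justifies the handling. If most product sits on the resin, routine harvest can concentrate on the bags.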